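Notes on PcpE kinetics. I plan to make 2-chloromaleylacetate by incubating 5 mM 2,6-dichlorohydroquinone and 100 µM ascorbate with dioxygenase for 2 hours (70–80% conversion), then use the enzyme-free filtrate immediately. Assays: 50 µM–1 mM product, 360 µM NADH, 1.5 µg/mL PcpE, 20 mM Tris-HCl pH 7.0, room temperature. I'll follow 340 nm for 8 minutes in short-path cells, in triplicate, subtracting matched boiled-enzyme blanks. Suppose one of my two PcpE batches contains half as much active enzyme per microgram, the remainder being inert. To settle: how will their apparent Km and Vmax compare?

Let's write the rate as v = kcat × [active enzyme] × [S]/(Km + [S]). Inert protein changes only the active enzyme term, provided substrate greatly exceeds enzyme. At 1.5 µg/mL and roughly 40 kDa, we have about 40 nM PcpE, over a thousandfold below the lowest substrate concentration, so binding removes a negligible amount.

Now we ask whether the substrate errors really cancel. Conversion is incomplete, so nominal concentrations could overstate the product by roughly 25–40%. Leftover hydroquinone could also oxidize to a quinone that consumes NADH or absorbs light, especially with so little ascorbate. The matched blanks remove this chemical background, while any concentration error or inhibition by the filtrate acts equally on both batches. These effects could bias the absolute constants, but they preserve the comparison if we assay both batches side by side from the same fresh filtrate. Using different preparations would shift apparent Km by only about 15% across the stated conversion range.

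Depletion is the error that would not cancel, because the better batch consumes substrate twice as fast. For illustration, a turnover of one per second uses roughly 2.4 µM NADH per minute, or 19 µM over eight minutes. That barely touches 360 µM NADH, but it matters beside 50 µM substrate, and faster turnover would matter more. The maleylacetate formed can also consume a second NADH. Since we record the whole trace, we can take the early linear slope and avoid both complications, as ordinary initial-rate analysis requires.

We should therefore find the same apparent Km within error, with the poorer batch giving half the apparent Vmax per microgram. Its Vmax/Km, and any kcat calculated from total protein, will also be halved, although turnover per active site is unchanged.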